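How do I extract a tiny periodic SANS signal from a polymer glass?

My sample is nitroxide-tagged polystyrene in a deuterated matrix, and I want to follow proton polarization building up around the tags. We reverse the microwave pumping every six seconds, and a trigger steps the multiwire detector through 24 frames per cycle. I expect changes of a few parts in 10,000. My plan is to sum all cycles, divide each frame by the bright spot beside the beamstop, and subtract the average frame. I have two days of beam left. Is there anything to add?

Best answer: Drop the division, and spend much of your remaining time on a cycled blank.

A multiwire detector can have its own modulation, locked to the framing and as large as your signal. Summing cycles preserves it, and subtracting the average frame removes only static background. Its phase shifts between rows, so it largely cancels under even illumination. Your bright spot covers too few pixels for that, so it mimics a transmission change and spreads its modulation along the wires into your low-Q data.

1. Look at the image and reduce the leakage past the beamstop.
2. Run the matched matrix with identical microwave cycle, trigger, frames, geometry and beamstop, to comparable statistics. A dilute sample will do, but subtracting it costs some signal.
3. Check the spot against NMR. For 3 mm of 94% deuterated material, ΔT/T ≈ 0.1ΔP, where ΔP is the bulk polarization change. Dividing by a spot that varies much more would contaminate every Q.
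4. Put both runs on a common scale, and form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for each, where k is the frame and the brackets denote the cycle mean.
5. Compute C = (2/24)ΣZ cos(2πk/24) and S = (2/24)ΣZ sin(2πk/24). Keep both, since signal and artefact may differ in phase. Add harmonics only if the residuals demand them.
6. Map atan2(S,C) over bright pixels. Regular steps between rows point to the detector. Radial averages from rows crossing the spot should otherwise match those from rows avoiding it.
7. Subtract the blank's C and S from the sample's at each Q. This assumes the detector behaved identically in both runs.
8. Separately, fit the sample's Z with your model plus a smooth background varying in Q and time. Include polarization-dependent incoherent scattering, with bulk polarization constrained by NMR. Report disagreement with step 7 as systematic uncertainty.

This behaviour is documented for only one detector, so let your blank tell you its size. If it is demonstrably negligible, skip the subtraction.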